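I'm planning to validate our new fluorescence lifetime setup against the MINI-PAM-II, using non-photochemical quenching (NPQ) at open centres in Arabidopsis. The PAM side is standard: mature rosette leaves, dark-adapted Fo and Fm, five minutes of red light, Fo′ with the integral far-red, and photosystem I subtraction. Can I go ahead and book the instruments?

Your benchmark depends on a slight fall in brightness, measured just as another circuit switches on. Anything that circuit does to the probe beam will pass for a change in the specimen.

The PAM's far-red can in fact intensify its measuring light, which elevates Fo′ and masks quenching. Lifetimes don't scale with excitation intensity in that way, so a sound new setup could appear to overestimate NPQ.

Book time for two additions. First, read an inert fluorescent standard with and without far-red at your exact settings, and divide all far-red leaf readings by the with/without ratio. Second, follow recovery for five minutes with pulses 30 seconds apart, taking F′ immediately before each Fm′. For points with centres reopened, regress Fm/F′ − 1 on Fm/Fm′ − 1 within each leaf. Use the PAM as your benchmark once that slope agrees with its corrected open-to-closed NPQ ratio.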